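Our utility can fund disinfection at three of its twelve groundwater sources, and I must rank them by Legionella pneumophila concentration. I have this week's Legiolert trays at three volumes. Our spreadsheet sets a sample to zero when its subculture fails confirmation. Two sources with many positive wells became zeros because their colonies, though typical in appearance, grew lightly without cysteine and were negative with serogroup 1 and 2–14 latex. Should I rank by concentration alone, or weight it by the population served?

Resolve those two zeros before choosing a weighting, because they may belong near the top of either ranking. Some L. pneumophila grow slowly and thinly without cysteine, even after subculture, and also escape both latex reagents. Your spreadsheet would erase a source dominated by such a strain.

1. Replace both zeros with "presumptive L. pneumophila, identification pending," and show their tray counts as provisional.
2. Withdraw 1 mL from a positive well for each source. Centrifuge for two minutes at 13,000 × g, resuspend in 200 µL of water, and hold at 95°C for ten minutes. Run mip qPCR with 1 µL in a 10 µL reaction. There is no need to isolate colonies again.
3. As an alternative, or if results conflict, analyze a colony or a washed, extracted pellet by MALDI-MS in duplicate. At least one score must exceed 2.00. Failure to identify is inconclusive.
4. Confirm the sample when either method identifies L. pneumophila. Record the atypical findings, including cysteine dependence wherever your prescribed method requires it. If mip is positive and the serogroup 1 marker srkA is negative, report non-serogroup 1.
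5. When a well does not confirm, move on to other positive wells and dilution trays. Declare a false positive only after these also fail, ideally with a cross-reacting species identified.
6. For counts above your action level, seek agreement between both methods, remembering that qPCR alone does not show viability. Check the latex-positive sources too, since latex can wrongly indicate serogroup 1.
7. Restore the most probable number for confirmed samples, and then rank. If species testing is unavailable, present rankings with and without the presumptive counts so that the funding decision reflects the uncertainty.

These unusual isolates are known from one region and might be a single strain. Test your own sources instead of applying a general correction factor.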